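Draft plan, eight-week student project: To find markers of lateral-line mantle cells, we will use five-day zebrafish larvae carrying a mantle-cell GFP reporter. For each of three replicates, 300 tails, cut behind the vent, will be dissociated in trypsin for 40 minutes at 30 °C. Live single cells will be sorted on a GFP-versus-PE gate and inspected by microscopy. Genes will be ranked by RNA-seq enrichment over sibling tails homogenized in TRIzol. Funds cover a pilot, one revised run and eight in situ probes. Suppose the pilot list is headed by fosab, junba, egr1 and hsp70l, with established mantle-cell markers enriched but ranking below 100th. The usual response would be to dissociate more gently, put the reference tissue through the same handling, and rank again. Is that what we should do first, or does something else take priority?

Seeing fosab, junba, egr1 and hsp70l on top points me toward handling. My sorted cells spend 40 minutes in warm trypsin and then pass through a sorter, while the reference is lysed immediately, so anything induced along the way counts as enrichment. With only one revised run, though, I need to ask whether that obvious problem hides a worse one.

Could I be sorting the wrong cells? Larval tails contain autofluorescent pigment cells, but the GFP-versus-PE gate is designed to separate those from true GFP, and I'm inspecting the sorted cells. Established mantle markers are enriched, and the list isn't headed by pigment or muscle genes. The reporter might label some neighboring cells, but nothing here suggests that they dominate, and the in situs will test location anyway.

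Could there be too few cells? Low input would give erratic rankings and dropouts, which wouldn't readily explain a coherent stress program. Could mantle cells express these genes naturally, or be responding to the cut? Some native expression is possible, but this comparison cannot distinguish it from induction. Both samples are cut, and matching their handling would also match the time available for a wound response.

I could simply delete known stress genes and rerank. However, dissociation can alter many transcripts that I wouldn't recognize, and with real markers below 100th I'd risk wasting my eight probes. Gentler treatment should reduce the response, and a matched reference should cancel much of what remains, although cell types need not respond equally.

I'm fairly confident that nothing takes priority over the usual response. I'll spend the revised run on a shorter, colder dissociation, with live GFP-negative cells sorted from the same suspensions as the reference for all three replicates. Because gentler digestion may release fewer mantle cells, I'll confirm the yield on spare tails beforehand. Then I'll rank again and choose the probes from that list.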